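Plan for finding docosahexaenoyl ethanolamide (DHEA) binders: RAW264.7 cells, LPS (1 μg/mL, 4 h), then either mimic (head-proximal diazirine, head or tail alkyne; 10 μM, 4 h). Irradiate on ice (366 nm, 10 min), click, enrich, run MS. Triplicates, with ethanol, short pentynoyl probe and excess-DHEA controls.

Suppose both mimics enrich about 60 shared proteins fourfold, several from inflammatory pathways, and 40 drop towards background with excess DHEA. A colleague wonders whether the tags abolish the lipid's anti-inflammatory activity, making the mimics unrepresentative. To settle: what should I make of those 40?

Photoaffinity competition works best with soluble, stable drugs that tolerate a tag and occupy saturable pockets, so it is worth asking how well DHEA fits. Tags could alter its activity, but a diazirine and an alkyne are small changes that largely preserve its polar head and flexible chain. Agreement between two alkyne placements, together with competition by the untagged lipid, makes wholly unrepresentative mimics unlikely. Comparing their suppression of IL-6 or PGE2 with DHEA's would answer your colleague directly.

Stability is less assured, because macrophages can hydrolyse the amide. However, cleavage between the diazirine and tail alkyne separates crosslinking from enrichment, so the shared hits favour an uncleaved probe, although oxidised forms remain possible.

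DHEA also partitions into membranes, where an excess can reduce labelling by changing probe uptake or distribution. If that dominated, nearly everything should fall together. About 20 proteins resisting competition argues against a general loss of probe, though some individual hits could still be membrane neighbours.

I would treat the 40 as credible candidate DHEA-interacting proteins, and would not discard them because of the tags. They are not yet demonstrated mediators, particularly as LPS makes inflammatory proteins abundant. Prioritise those with UV-dependent labelling and dose-dependent competition, then test direct binding and whether knockdown blunts the response to native DHEA.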